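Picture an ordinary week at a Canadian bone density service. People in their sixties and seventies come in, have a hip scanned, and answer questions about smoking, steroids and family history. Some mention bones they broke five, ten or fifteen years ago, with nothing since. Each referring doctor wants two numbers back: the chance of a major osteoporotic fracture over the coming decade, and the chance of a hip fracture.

Those numbers arise when staff enter femoral neck density and the questionnaire answers into Canadian FRAX. Along the way, a whole fracture history shrinks to the word "yes". Which bone broke, and how many breaks there were, both disappear, although both still predict trouble.

So you must put that information back. Count the clinically diagnosed low-trauma fractures, ignoring skull, neck, hands, ankles and feet. Are there two or more? Multiply the major fracture result by 1.3 and the hip result by 1.7. Is there just one, a clinical vertebral fracture? Use 1.3 for major fracture and leave hip alone. Any other single fracture, even of the hip, needs nothing. Never apply 1.3 twice.

Do this before consulting a threshold. After one painful vertebral fracture, 18% becomes 23.4%, which is over the 20% line.

Treat these factors as approximate, because they lack external validation and rest mainly on women. They aren't established for other countries' models or scores without bone density, and fractures within two years need a separate recency adjustment.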